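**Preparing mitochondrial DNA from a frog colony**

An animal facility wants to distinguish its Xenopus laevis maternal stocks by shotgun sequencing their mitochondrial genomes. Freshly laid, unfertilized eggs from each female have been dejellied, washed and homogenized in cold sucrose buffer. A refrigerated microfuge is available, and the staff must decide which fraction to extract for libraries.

Most workers would clear the homogenate at low speed and pellet mitochondria from the supernatant, and here that is the right choice.

The approach can disappoint in tissue containing many nuclei. In moth thorax, for example, enough nuclear DNA escapes a 1,000 × g spin to leave the following 6,000 × g pellet unenriched. Such material calls for a tuned intermediate spin, whose pellet is rejected before mitochondria are gathered at 13,000 × g.

These samples, however, are unfertilized frog eggs. Each is one huge cell with only its maternal chromosomes and millions of mitochondrial genomes, and laid eggs have shed their follicle cells. There is very little nuclear DNA to remove, so an extra discarded pellet would merely cost mitochondria.

Spin at 1,000 × g for 10 minutes at 4 °C to sediment yolk and debris. Withdraw the supernatant, avoiding the floating lipid, and repeat if yolk remains. Pellet the mitochondria at about 12,000 × g for 15 minutes in the cold, extract their DNA and prepare libraries as usual.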